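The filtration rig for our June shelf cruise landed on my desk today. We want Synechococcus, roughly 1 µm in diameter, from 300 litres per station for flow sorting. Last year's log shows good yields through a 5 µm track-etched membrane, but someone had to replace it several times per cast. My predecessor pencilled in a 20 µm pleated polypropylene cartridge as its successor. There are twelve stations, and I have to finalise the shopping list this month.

What stands out is that we are swapping a sheet with holes for a mat of fibres. Twenty times the cell diameter sounds generous, but a rating makes no promise about what passes. Cells catch within the mat, however it is folded, and I might bring home only about three fifths of them.

I will start with 35 µm pleated polypropylene, which should come close to the membrane. That figure rests on few products and one strain, so I will buy just a handful first.

I can dilute a culture in seawater medium and run replicates through the full rig at cruise flow, alternating cartridge and membrane. Cytometer concentration times volume gives cell totals, and cells recovered divided by cells supplied gives recovery. If cartridge recovery over membrane recovery is about one, I have my candidate. If it is plainly lower, I go coarser.

Then I will repeat the check with 300 litres of real seawater, since a loaded filter may behave differently. The sorter can deal with the extra plankton.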